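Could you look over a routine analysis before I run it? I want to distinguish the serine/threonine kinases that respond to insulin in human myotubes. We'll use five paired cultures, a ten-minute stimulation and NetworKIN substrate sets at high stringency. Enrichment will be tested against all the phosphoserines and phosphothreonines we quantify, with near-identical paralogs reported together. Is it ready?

The usual objection, that detectable sites are an unrepresentative sample of the proteome, is met by using your own quantified sites as background.

You are also relying on a severe filter to leave lists that differ from each other. That can fail if the models reserve their best scores for the same items, so that little else survives. This may be why GPS 5.0 tyrosine kinase sets grow more alike as the false-positive rate falls from 15% to 4%, blurring even distantly related enzymes.

Your sets, however, come from NetworKIN's human serine/threonine models. For that predictor and class, tightening sharply reduces overlap, and the overlap it has involves close paralogs, which you already report together. High stringency is the recommended starting point for exactly these conditions, and loosening it would make your kinases harder to distinguish. Keep the high setting and run the analysis as written.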